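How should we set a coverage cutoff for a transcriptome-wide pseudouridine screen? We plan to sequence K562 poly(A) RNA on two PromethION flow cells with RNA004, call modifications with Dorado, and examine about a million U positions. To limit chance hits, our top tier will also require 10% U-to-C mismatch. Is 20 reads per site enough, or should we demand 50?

Settle the tier definition first, because it uses an older method's characteristic fault to vouch for a newer method. If the newer one has cured the fault, true results fail the test, and more data only measures that failure more precisely.

Reading pseudouridine as C was characteristic of RNA002. On RNA004, Dorado can report occupancy of 90% or more at a real site whose mismatch stays well under 10%. Either coverage cutoff could leave your best sites outside the top tier. This varies in other labs' hands, so verify it on matched oligonucleotides with and without the modification.

Abandon the mismatch requirement, and don't count Cs as modified either. Sequence unmodified in vitro transcribed RNA under the same model and thresholds to obtain a false-positive rate for each 9-mer. With genomic variants excluded, start at 20 valid reads, meaning reference matches classified as modified or canonical. Keep sites whose modified fraction, minus that rate, reaches 20%.

Now you can test the coverage cutoff. Calculate the binomial chance that background alone passes, and multiply by the positions screened. If a million positions give too many chance hits, raise the minimum. That calculation misses systematic errors, so restrict your top tier to passing sites with independent evidence, such as a K562 chemical map.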